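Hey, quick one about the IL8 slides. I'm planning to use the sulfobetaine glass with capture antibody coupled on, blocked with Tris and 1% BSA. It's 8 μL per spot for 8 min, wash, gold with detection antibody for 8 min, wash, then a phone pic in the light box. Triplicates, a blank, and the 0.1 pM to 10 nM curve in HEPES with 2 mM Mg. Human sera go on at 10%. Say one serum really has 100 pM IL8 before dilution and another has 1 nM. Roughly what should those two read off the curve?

Let's follow the IL8. Diluting to 10% takes our sera to 10 pM and 100 pM, both well inside the standard range. In eight minutes, IL8 diffuses roughly 0.3 mm, so we capture only part of what is in the drop and wash the rest away. But the standards get the same volume and time, and 10% serum is barely more viscous than buffer, so that loss largely cancels.

Could serum hide the IL8 or add background? Binding proteins or interfering antibodies would have to tie up about half of it, or mimic about 10 pM, to shift our lower reading twofold. An unusual donor might do that, but we have diluted those proteins tenfold, and sulfobetaine with BSA resists fouling. We also wash before adding gold, so bulk serum never gets to coat or aggregate the particles. That wash removes excess IL8 too, making a hook effect unlikely. A modest recovery error is more plausible than a large one.

We should therefore read roughly 10 pM and 100 pM off the curve, allowing perhaps a few tens of percent for matrix effects and phone readout. Multiplying by ten gives about 100 pM and 1 nM in the original sera.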